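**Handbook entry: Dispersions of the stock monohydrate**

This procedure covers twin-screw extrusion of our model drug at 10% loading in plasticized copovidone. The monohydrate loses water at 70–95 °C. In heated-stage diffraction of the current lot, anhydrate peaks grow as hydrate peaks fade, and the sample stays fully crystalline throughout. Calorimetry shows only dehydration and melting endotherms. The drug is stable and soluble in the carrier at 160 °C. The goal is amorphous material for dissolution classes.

Some hydrates become briefly disordered as they dry and recrystallize before a preblended polymer softens. Those are worth feeding separately into a cooled melt just ahead of a kneader. This lot goes directly from one crystal form to another, so there is no disorder to capture, and ordinary preblending is appropriate.

1. Divide the required dry drug mass by one minus the water fraction, and weigh out that much monohydrate. This keeps the final loading correct.

2. Blend it with the polymer and plasticizer, and feed at the main throat. A uniform blend gives uniform drug content.

3. Ramp the barrel to 160 °C and use the standard kneading screw. Heat and mixing must dissolve the crystalline anhydrate.

4. Vent the barrel, because trapped steam makes the strand foam.

5. View cooled samples under polarized light, which reveals traces that diffraction can miss. Increase mixing or residence time if crystals remain.

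6. Assay drug content and moisture, then seal the product with desiccant, since absorbed water encourages crystallization during storage.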